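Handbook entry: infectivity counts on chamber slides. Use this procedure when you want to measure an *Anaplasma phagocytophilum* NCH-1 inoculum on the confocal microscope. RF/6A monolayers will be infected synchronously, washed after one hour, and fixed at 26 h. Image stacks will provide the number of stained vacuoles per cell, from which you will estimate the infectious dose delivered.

Simply incubating and imaging gives counts about fourfold too low. Vacuoles start emptying at around 18 h, and released bacteria found small secondary ones, whichever microscope you use.

1. Record the inoculation time, because the drug must arrive before release begins.
2. Add chloramphenicol to 105 µM in every chamber at 16 h, to keep the original vacuoles full.
3. Leave it on until fixation, so that reinfection stays blocked.
4. Stain with DAPI and P44 antiserum. Since vacuoles do not fuse, score each double-positive vacuole once through the stack as one infectious unit.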